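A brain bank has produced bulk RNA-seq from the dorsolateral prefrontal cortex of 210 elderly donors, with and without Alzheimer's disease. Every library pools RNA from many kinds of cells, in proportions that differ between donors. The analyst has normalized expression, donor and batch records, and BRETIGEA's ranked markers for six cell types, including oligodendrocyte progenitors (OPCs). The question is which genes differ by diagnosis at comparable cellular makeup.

Bulk expression is approximately the sum, over cell types, of abundance times expression per cell. For an ideal marker, only one type contributes. Write its standardized expression as

`x = λz + e`

where z is standardized abundance and e covers regulation, other cells' contributions and noise. If the e terms are independent of z and each other, two markers correlate at `r = λ₁λ₂`. With similar loadings, r approximates the share of each marker's variance due to abundance.

In practice, the e terms share influences such as RNA quality. When r is small, these can rival abundance, and different marker subsets can follow different signals. Singular value decomposition (SVD) returns a leading component regardless, so accepting all six scores can admit a meaningless covariate. The procedure follows from this.

1. Measure the shared signal as the median pairwise Pearson correlation among each type's top 100 markers. Expect about 0.1 for OPCs and 0.4–0.8 otherwise. Neither the marker count nor these levels is a validated standard.

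2. Test whether markers are interchangeable. Sample 50 of the top 500, or 25 of the top 250 for OPCs, estimate abundance, and repeat 100 times. Correlate estimates between repeats.

3. Remove types showing both weak correlation and poor repeatability. This normally removes only OPCs. Their smaller draws may add instability, but cannot explain their weak pairwise correlations.

4. Score the remaining types by SVD, or by digital sorting using median linear-scale marker expression.

5. Fit previously uncorrected expression as `~ diagnosis + batch + RIN + age + sex + neuron + astrocyte + microglia + oligodendrocyte + endothelial`. Omit one type if the estimates sum to one.

6. Check that cases have modestly lower neuronal and higher microglial estimates. These shifts are relative.

7. Compare with the unadjusted fit, which tends to overstate neuronal decreases and glial increases.

The result does not identify which cell type changed its expression. How much an OPC term would distort it is unknown, although fitting both ways shows your data's sensitivity.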